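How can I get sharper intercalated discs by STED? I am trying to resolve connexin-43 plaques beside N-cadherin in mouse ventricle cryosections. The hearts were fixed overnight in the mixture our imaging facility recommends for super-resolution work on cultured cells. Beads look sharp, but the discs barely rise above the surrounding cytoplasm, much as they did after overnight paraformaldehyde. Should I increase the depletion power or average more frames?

Look at the fixative's ingredients first. If it is glyoxal with acetic acid, the acid is your likeliest problem. It suits cultured cells, but in heart even 0.8% can reduce N-cadherin contrast about sixfold. No laser setting restores antibody that never bound, and a tie with overnight paraformaldehyde (PFA) may just mean that both stain poorly.

Fix a fresh heart in plain 3% glyoxal, made from 3.75 mL of 40% stock and 46.25 mL PBS, with no acid or ethanol. Record the pH. Perfuse with PBS and then fixative, and immerse overnight at 4°C. Wash, give it one night each in 15% and 30% sucrose, freeze and section. Permeabilize for an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20 before blocking and staining.

Support for this is limited, especially for connexin-43, so include 15-minute and overnight PFA controls. In confocal mode, divide peak by valley intensity across the discs. Move to STED once contrast is good, and expect the two labels to sit side by side.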